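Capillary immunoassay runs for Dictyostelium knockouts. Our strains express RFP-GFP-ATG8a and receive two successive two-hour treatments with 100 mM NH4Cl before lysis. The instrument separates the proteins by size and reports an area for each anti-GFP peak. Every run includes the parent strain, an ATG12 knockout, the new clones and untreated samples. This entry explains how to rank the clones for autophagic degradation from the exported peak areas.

1. Assign the peak near 54 kDa as the expected product. This reporter can lose ATG8a while RFP and GFP stay joined, leaving no detectable free GFP. The customary 27 kDa window would then read almost zero in every capillary and hide defective clones.
2. Examine 20–100 kDa and confirm identities with anti-RFP, because apparent sizes can shift in capillaries. Both the product and the intact reporter, near 70 kDa, should react. Only the latter should bind anti-ATG8a.
3. Using baseline-corrected anti-GFP areas, calculate RFP-GFP / (RFP-GFP + intact reporter). Rank only identically treated clones, since this suggested index is not an absolute rate.
4. Check that the index falls in the ATG12 knockout, although some product may remain. Evidence for this pattern is limited to one construct and treatment, so repeat the check whenever either changes.
5. Add any 27 kDa area to both numerator and denominator only if it depends on autophagy. A missing peak there does not invalidate the run.
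6. Image promising clones live, because a real defect should also lower the share of red-only puncta.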